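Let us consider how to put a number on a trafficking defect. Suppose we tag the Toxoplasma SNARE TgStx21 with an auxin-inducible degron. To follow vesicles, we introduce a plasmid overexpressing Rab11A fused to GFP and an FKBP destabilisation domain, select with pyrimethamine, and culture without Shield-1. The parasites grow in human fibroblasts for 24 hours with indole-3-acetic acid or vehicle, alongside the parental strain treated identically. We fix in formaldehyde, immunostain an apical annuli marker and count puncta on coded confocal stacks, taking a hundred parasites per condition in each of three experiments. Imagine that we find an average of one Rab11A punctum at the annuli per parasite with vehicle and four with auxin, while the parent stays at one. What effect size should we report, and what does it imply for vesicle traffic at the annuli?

I start with the reporter, because excess Rab11A can disturb traffic and might create a queue of vesicles. Without Shield-1, however, the destabilisation domain sends much of the fusion protein for degradation, leaving a low residual pool, and the puncta show that enough survives to be seen. The same reporter is present in the vehicle and parental samples, which both stay at one. To explain the result, it would have to cause accumulation only when TgStx21 is lost, which would still indicate a dependence on that SNARE. It might alter the exact count, but it is unlikely to invent the defect.

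Next I consider the other treatments. Indole-3-acetic acid or its solvent could stress parasites or alter reporter brightness, but the unchanged parent argues against anything approaching a fourfold effect. Pyrimethamine selection and formaldehyde fixation are shared across conditions. The degron tag could impair the SNARE by itself, yet the tagged strain with vehicle matches the parent.

Then I ask what a punctum measures. Several vesicles can merge into one confocal spot, and a parasite has only about five or six annuli, so four puncta may be approaching the counting ceiling. That would tend to understate the accumulation. A fixed image after 24 hours also shows a standing population, which depends on both arrival and removal.

I would report a fourfold increase in annuli-associated Rab11A puncta, from one to four, or three extra per parasite, with no change in the parent and an interval based on the three experiments. This supports TgStx21 being needed to clear Rab11A vesicles at the annuli, most plausibly because they arrive but fail to fuse efficiently. I would not translate it into a fourfold change in secretion or fusion rate, which would need a cargo assay or live imaging.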